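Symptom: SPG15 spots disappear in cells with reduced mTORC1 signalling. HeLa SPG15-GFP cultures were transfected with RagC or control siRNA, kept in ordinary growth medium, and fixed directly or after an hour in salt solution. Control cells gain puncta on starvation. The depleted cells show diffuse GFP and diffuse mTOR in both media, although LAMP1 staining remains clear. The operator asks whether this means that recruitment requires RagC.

Likely cause: The straightforward reading fits. SPG15 recruitment depends on Rags, and RagC depletion is expected to bring it down to the assay's floor.

A different explanation needs considering when spots vanish after Torin1 or rapamycin. Those drugs hold inhibited mTORC1 on lysosomes, where it may exclude AP-5/SPG11/SPG15. These cultures received no inhibitor, and their mTOR is dispersed, so trapped kinase cannot account for the loss.

Action: Validate the knockdown as you would any other. Confirm RagC depletion by immunoblot, and check that full-length SPG15-GFP remains at a comparable level. Repeat with an independent siRNA, or restore RagC with a resistant construct. Count LAMP1-associated puncta using identical settings throughout, and retain cells that have none. For each medium and replicate, divide the knockdown mean by the control mean. A brighter cytoplasm is compatible with released protein.

If the loss holds up, report that recruitment requires RagC. This establishes dependence, although it does not show that the two proteins bind directly.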